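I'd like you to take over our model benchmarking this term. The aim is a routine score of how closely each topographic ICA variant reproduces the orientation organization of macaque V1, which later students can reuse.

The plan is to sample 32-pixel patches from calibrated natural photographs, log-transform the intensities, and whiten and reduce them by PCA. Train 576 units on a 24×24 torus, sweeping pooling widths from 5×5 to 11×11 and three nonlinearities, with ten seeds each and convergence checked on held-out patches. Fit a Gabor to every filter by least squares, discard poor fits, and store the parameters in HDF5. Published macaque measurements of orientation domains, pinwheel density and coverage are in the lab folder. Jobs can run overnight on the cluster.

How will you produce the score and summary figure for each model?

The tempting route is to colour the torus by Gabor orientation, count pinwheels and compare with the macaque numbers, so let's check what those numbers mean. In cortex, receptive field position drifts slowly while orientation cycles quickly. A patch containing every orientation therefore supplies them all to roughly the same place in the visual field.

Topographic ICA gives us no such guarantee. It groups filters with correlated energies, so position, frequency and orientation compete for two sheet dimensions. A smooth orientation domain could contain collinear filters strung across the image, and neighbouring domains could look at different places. Distant clusters on the torus could also view the same place with orthogonal orientations. So do the domains survive in visual space, as they should in smoothly retinotopic cortex? They may vanish entirely, and coverage would not warn us, since a scrambled map covers very well.

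I would keep the training plan and score in visual space. First, we plot each retained unit at its fitted Gabor centre, coloured by orientation, without smoothing. Next, we split the units into four equal orientation ranges, repeating with five and six. For each class, we histogram the centres in B spatial bins, with B near the class size, and compute D = Σ p log(pB), where p is each bin's share. We then repeat this for 10,000 shuffles of orientation among the fixed centres, which controls for uneven placement. The score is the percentile of the observed mean D, and only models consistently above the 95th go on to comparison with macaque spacing and pinwheels. The figure shows the visual-space map beside the torus map, with all ten seeds against their shuffled ranges.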